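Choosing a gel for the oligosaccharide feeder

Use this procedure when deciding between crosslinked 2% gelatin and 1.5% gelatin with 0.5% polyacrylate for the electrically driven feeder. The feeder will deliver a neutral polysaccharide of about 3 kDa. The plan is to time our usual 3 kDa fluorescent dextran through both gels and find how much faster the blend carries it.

1. Keep the usual dextran, because it already matches the cargo. Small tracers can understate the blend's lead about threefold for 70 kDa solutes. That effect varies between labs and calls for a side-by-side check when ratios are carried across sizes, which is not happening here.
2. Run at least three channels per gel in the feeder's medium, since medium affects mobility.
3. Subtract unpowered from powered front velocity to allow for diffusion, then divide by field strength.
4. Divide the blend's mobility by gelatin's, and use that ratio directly to choose the gel.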